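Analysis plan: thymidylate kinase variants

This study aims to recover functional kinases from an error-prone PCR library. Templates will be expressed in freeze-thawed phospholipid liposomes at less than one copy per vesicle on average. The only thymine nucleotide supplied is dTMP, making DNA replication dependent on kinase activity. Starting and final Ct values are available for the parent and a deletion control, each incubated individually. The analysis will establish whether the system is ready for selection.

Individual incubations cannot establish readiness, because even charged nucleotides may escape and feed inactive neighbors. We will therefore test 30 mol% cholesterol, a provisional level for reducing leakage, against cholesterol-free membranes in replicate. Parent and deletion liposomes will be prepared separately, then incubated alone or combined 1:1 after the final thaw, with external DNase. Specific qPCR will give A = E^(Ct_start − Ct_end), E being the per-cycle amplification factor. Greater deletion amplification in the combination will indicate cross-feeding. We will adopt the membrane maximizing A_parent/A_deletion in that combination while yielding sufficient parent DNA.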